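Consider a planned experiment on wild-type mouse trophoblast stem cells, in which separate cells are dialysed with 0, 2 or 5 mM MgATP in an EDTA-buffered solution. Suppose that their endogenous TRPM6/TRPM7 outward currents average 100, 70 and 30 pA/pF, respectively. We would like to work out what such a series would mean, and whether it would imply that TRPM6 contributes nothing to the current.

Each reading is the nucleotide-free current multiplied by the fraction f that escapes inhibition. Describe the ratio of inhibited to remaining current as (c/K)^h, where c is MgATP concentration and K is the IC50. Assuming complete block at saturation, (1 − f)/f = (c/K)^h, so f = 1 / (1 + (c/K)^h).

The supposed readings give ratios of 0.43 at 2 mM and 2.33 at 5 mM. Thus h = ln(2.33/0.43) / ln(5/2), or roughly 1.8, and K is about 3.2 mM.

That is the normal native curve. Without TRPM6, K is near 1.5 mM and about 10% remains at 5 mM. The series would therefore fit twofold protection by TRPM6. Expecting f = 1, as for heteromers overexpressed in HEK 293 cells, would overestimate the last reading about threefold.

To check your cells, use 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2. Interleave 0 and 5 mM MgATP, calculated in WebMaxC, and read +80 mV at 400 seconds. Keep these parameters if about 30% remains, and otherwise titrate and refit.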